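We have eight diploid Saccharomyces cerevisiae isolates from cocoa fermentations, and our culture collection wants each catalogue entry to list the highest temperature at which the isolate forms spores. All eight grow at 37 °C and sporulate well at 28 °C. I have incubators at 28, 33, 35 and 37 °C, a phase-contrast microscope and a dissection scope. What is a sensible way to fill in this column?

The natural first attempt is to shake each isolate in liquid acetate at each temperature and note where asci disappear. That can put the limit too low, because the limit depends on the culture method. Near the hot end, a strain that gives only the odd ascus in a flask may sporulate abundantly on agar. Do not enter a temperature as a failure until you have tried plates.

1. Pour plates of 2% agar with 1% potassium acetate, 0.1% yeast extract and 0.05% glucose.
2. For each isolate, inoculate at least three colonies into separate 5 mL YPD cultures and grow them overnight at 30 °C. Skip acetate pregrowth.
3. Collect the cells with a gentle two-minute spin, suspend them in 450 µL sterile water and spread 150 µL per plate. One tube covers three plates, so grow two per colony for your four temperatures.
4. Hold the plates at their assigned temperatures for ten days, including the 28 °C reference. An earlier endpoint would need checking with a time course.
5. Use a bent tip to move a quarter of each lawn, or more if it is sparse, into 1 mL water. Examine it undigested within three days.
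6. Make two counts of at least 200 cells. Report asci as a fraction of asci plus unsporulated cells, and give the four-spored fraction separately, as warm cultures may contain many incomplete asci.
7. Check viability on about 24 tetrads per condition where available. Expect to search roughly 24 divided by the tetrad fraction cells, and note that incomplete asci are excluded.

The two methods have been compared directly in very few strains, so pilot your isolates in liquid too and choose by tetrad yield. Many S. cerevisiae backgrounds will not sporulate at 37 °C even on plates. In the catalogue, state the medium and incubation time beside each limit.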